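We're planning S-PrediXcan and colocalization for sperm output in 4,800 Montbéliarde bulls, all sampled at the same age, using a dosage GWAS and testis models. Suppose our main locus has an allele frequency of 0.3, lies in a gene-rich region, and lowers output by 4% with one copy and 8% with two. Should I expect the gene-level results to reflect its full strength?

Maturity strongly influences sperm output, but sampling at one age takes age differences out of the comparison.

I would next ask whether the fitted shape matches the biology, because a linear test loses evidence when the middle group resembles one extreme. Male fertility loci can behave like that, with normal carriers, and then it pays to give both tools recessive statistics even though the predictors use dosage.

Your heterozygotes, however, fall exactly halfway between the homozygotes. Each copy costs 4%, which is just what 0/1/2 coding describes, so nothing is lost to the coding. If the locus works through a well-predicted testis transcript and the GWAS peak is clear, expect that gene to associate, possibly along with linked neighbours.

Go ahead with the additive statistics. Test expression and splicing with separate Bonferroni corrections, colocalize across about ±5 Mb, and retain significant genes with PP.H4 above 0.8.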